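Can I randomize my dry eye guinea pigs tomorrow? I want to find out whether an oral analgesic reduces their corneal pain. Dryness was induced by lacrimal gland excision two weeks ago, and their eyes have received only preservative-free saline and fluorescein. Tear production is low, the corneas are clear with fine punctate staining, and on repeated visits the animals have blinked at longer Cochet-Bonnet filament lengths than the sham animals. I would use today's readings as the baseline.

Your dryness comes from surgery, with no benzalkonium chloride on the cornea. Waiting until about day 21 matters in guinea pigs given continuous 0.2% benzalkonium chloride plus scopolamine, because they pass through an injured, nearly numb phase around day 10 before turning hypersensitive. Your animals have had no such chemical injury, and they already show the sensitivity you want to treat. Go ahead and use today's baseline, randomize tomorrow, and measure the drug, vehicle and sham groups in the same sessions, keeping up your routine eye examinations.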